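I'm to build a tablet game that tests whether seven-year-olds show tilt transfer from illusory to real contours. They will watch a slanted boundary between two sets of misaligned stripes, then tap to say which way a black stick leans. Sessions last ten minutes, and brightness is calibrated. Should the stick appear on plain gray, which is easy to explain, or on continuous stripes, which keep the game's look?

What looks like decoration decides whether adaptation and test share a setting. When they don't, aftereffects can dwindle, possibly because adaptation is partly local to that setting. Dropping the stripes could thus make children seem to lack transfer, and I might blame immature vision.

In adults, background similarity affects the tilt aftereffect, and gray can conceal this transfer however well its mean luminance is matched. I suspect the same in children, so stripes will be the main condition. I'll copy the adaptor's stripe orientation, width, spacing and luminance, remove the misalignment, and shift them half a spacing. To check the suspicion, I'll counterbalance this across visits with gray and short orthogonal lines of equal mean luminance. Each gets an unadapted baseline, and I'll compare shifts within each child.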